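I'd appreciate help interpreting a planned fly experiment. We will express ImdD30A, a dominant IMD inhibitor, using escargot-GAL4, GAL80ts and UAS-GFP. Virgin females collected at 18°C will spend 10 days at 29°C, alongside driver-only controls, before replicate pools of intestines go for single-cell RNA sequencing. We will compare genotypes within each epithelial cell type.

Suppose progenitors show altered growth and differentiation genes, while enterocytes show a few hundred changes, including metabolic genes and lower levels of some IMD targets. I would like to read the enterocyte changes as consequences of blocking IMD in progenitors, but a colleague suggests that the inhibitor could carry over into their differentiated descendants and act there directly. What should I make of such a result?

Picture an enteroblast after the shift to 29°C. It makes ImdD30A and GFP until it differentiates and escargot switches off. Its remaining GAL4, message and inhibitor then decay while the cell grows severalfold in volume. Your colleague's mechanism is therefore plausible for roughly a day or two, although the inhibitor's exact lifetime is unknown.

By day ten, however, many enterocytes will predate the shift and never have expressed the inhibitor, while most newer ones will have had days to lose it. Turnover in unchallenged virgin females is fairly slow. For carry-over to dominate, you would need rapid replacement or an inhibitor that stays effective for many days despite dilution. You can check this in your data by seeing whether the differences persist after excluding the youngest enterocytes and those with residual escargot or GFP transcripts. Lower IMD targets alone don't demonstrate carry-over, since they also depend on maturation, microbes and neighbouring cells.

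I would read changes spread across mature enterocytes as downstream consequences of blocking IMD in progenitors, with carry-over probably a minor contribution. Those consequences could arise through signals between cells or through altered development of the descendants, and this experiment would not separate the two.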